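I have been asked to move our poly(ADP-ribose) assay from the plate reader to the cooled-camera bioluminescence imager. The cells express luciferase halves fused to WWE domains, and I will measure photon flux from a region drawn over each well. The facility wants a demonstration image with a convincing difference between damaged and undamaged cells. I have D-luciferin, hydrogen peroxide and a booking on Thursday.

Most people would go for a bright picture with 500 µM peroxide, then lengthen the camera exposure when the wells looked dim. But that much peroxide suppresses this reporter's light, whichever detector collects it. For a 30-minute treatment, the useful range is only about 12.5–50 µM.

I will therefore lay out vehicle and a doubling series from roughly 3 to 200 µM, with eight wells each. That upper limit of 50 µM rests on a single cell line, so I want to see where ours turns over. A second plate gets identical treatment but holds the control line with nonbinding R163A in the N-terminal fragment's WWE domain.

After half an hour, I will swap in medium with 150 µg/mL D-luciferin, wait four minutes and image. Within each line, I will divide mean treated flux by mean vehicle flux. Brightening confined to the sensor means poly(ADP-ribose), whereas dimming on both plates means the readout is being disturbed. The demonstration image will use a dose where brightness is still climbing and the mutant is unchanged.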